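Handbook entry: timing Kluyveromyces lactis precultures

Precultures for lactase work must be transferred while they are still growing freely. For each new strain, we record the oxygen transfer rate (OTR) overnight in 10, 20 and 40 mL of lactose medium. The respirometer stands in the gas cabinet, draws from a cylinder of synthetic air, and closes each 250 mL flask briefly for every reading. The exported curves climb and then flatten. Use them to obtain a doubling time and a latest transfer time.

1. Note the gas supply. Feeds with only a few percent oxygen can produce hours of gradual rounding, probably helped by falling headspace oxygen, which makes the plateau a late marker of limitation. Synthetic air contains about 21% oxygen, and brief closures remove very little of it. The conventional procedure below is therefore appropriate.

2. Locate the sharp corner where each rise meets its plateau. Take this as the end of free growth, because demand has reached the flask's transfer capacity.

3. Regress ln(OTR) on time over the straight region between the lag and that corner. Respiration tracks biomass there, so the slope is the growth rate, μ. The doubling time is ln(2)/μ.

4. Check that the 40 mL culture flattens first and lowest. Larger fills receive less oxygen per litre, so this order supports transfer limitation.

5. Schedule the transfer a little before the corner for your chosen volume. Keep the inoculum and shaking settings unchanged, because both affect when the corner arrives.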